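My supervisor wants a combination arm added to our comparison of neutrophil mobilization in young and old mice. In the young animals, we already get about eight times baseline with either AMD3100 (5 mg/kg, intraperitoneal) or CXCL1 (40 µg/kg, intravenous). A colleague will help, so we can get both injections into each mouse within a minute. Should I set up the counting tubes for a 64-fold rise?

No, and please don't give both within a minute. Coinjection at those doses can kill mice rapidly, even ordinary wild types, however well they handle each drug separately. Have one person give AMD3100 and note the time, and have the other inject CXCL1 into the vein 20 minutes later. That arrangement has been tolerated, and nothing shorter is established.

The warning has a narrow basis, and labs do not all see the same thing. Its relevance to your ages and routes is uncertain, but waiting costs little. Check the delayed schedule in a couple of mice of each age before committing the cohort. Settle humane endpoints first, remain at the cage after CXCL1, and stop to rethink the regimen if an animal looks unwell.

As for the tubes, the responses roughly add, so prepare for 10 to 14 times baseline in young mice and dilute about twice as much as usual. Bleed before dosing and one, two and three hours after CXCL1. Run the single-drug arms with matching vehicle injections so that handling is comparable.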